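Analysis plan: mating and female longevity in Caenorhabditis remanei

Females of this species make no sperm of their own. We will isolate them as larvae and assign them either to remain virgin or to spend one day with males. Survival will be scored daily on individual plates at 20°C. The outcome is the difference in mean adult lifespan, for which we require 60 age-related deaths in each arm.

We will enroll 60/0.40 = 150 females per arm, counting only successful matings. A routine small allowance could fall short, because spermless C. elegans can lose over half of virgins to vulval rupture and about half of briefly mated females to internal hatching, with little desiccation. Findings vary between laboratories and may not transfer to this species, so a full-lifespan pilot will revise the divisor. We will tabulate losses by cause and arm, report lifespan conditional on avoiding both events, and reanalyze with both scored as deaths.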